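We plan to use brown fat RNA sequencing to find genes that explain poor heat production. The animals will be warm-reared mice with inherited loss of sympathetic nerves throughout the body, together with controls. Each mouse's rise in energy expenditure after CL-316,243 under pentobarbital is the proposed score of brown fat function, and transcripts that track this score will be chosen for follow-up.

The score will instead come from awake mice. Under pentobarbital, such mutants can show a large, substantially anesthesia-dependent deficit despite normal brown fat, which would misdirect the gene ranking. After 90 minutes at 33 °C, mice will receive saline and then 1 mg/kg CL-316,243. We will average the response over minutes 40–180 after saline and compare genotypes within sex, adjusting for weight. Most of the gap can disappear, although males may keep some. We will pursue genes as causes of an adipocyte defect only if isolated brown adipocytes also respond poorly.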